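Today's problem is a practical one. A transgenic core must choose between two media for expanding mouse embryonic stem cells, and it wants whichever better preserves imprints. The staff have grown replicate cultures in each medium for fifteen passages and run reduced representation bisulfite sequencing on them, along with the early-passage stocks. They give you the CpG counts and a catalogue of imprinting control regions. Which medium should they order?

Inspect the gaps and flanks of every catalogued region before you rank the media. A catalogue can cut one imprinted region in two or end it early. The sequenced CpGs may then lie almost entirely outside the listed coordinates, and a damaging medium looks safe because you threw away the evidence.

Test across the genome, then display all CpGs with at least 20 reads in each sample, out to a kilobase or two around each locus. Find stretches that are roughly half methylated in the stocks and fall steeply in replicate expanded cultures. If one fills a gap, merge the intervals. If one adjoins an edge, extend to its final CpG. A blanket margin would mix in ordinary DNA.

Now apply identical boundaries to both media, average percent methylation over all the covered CpGs regardless of significance, and favour the medium that stays closer to the stocks. Show the original scores too.

Such revisions have been examined at few loci, so if they change the winner, confirm them in independent cultures. And an imprint already missing from the stocks cannot be located this way.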